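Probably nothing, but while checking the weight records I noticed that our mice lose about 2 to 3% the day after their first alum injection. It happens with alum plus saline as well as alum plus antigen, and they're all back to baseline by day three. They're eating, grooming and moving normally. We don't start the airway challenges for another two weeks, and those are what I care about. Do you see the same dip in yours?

I don't have mice of my own to compare, but a 2 to 3% dip the day after alum is normal. Alum causes a brief inflammatory response, and mice eat and drink a little less that night. In a 20 g mouse, you're looking at about half a gram, which is close to ordinary daily variation.

Seeing it with saline as well as antigen points to the adjuvant and handling, and recovery by day three with normal behaviour is just what you'd hope for. It gives you no reason to change the dose or delay the airway challenges, and your alum plus saline group already controls for the adjuvant.

If you give a booster, expect a similar dip. Weigh at the same time of day, and take a fresh baseline just before the first challenge, since the mice will probably have grown by then. I'd only involve the vet if a mouse kept losing weight, approached your protocol's limit, or became hunched or swollen in the abdomen. Otherwise, note it in the records and carry on as planned.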